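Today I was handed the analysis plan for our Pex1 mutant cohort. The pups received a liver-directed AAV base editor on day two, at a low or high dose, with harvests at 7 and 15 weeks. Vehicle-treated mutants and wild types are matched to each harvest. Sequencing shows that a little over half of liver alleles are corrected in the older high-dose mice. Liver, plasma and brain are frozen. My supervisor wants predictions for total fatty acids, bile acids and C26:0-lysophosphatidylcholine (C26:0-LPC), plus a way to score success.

A quick forecast that everything normalizes would get C26:0-LPC wrong and could make a working treatment look like a failure. I should predict roughly zero reduction in that marker, in the liver itself as well as in plasma.

I start with what each assay sees. Total C26:0 sums free and esterified chains after hydrolysis, so it can recover while a minor species stays put. LPC also depends on phospholipid synthesis, remodeling, lysophospholipases, biliary clearance and possibly supply from uncorrected tissues. Which of these keeps it high is unknown.

Next I write separate predictions for 15 weeks:

- Phytanic and pristanic acids come from food and should normalize in liver and plasma. They may fall in brain too.
- Hepatic C27 bile acid intermediates should normalize, while mature bile acids may not even separate the controls.
- Total very-long-chain fatty acids are mostly made in the body and should approach wild type in liver but stay unchanged in brain.
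- Plasma total C26:1 should drop substantially, and total C26:0 only mildly.

I will judge efficacy on the responsive markers, reserving tissue for total fatty acids and bile acid intermediates from every mouse assayed for LPC.

For each marker that separates age-matched controls, I will calculate fractional rescue as (untreated − treated) / (untreated − wild type), bootstrapping animals for a confidence interval. Then I will compare doses and harvests. A delayed response should grow as editing rises, whereas I expect LPC to stay flat throughout.

Finally, I will check unchanged LPC against editing, the peroxisomal membrane protein ABCD3, histology and the responsive lipids. If those recover, it does not show failed liver correction. If they remain abnormal too, I will suspect inadequate correction.

These expectations come from one mouse model over about four months. I cannot call the persistence permanent or harmless without following animals for longer.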